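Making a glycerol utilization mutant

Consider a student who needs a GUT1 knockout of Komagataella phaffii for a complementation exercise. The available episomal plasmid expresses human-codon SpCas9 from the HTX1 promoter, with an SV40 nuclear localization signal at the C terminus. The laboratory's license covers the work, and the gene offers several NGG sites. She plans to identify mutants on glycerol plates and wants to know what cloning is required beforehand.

The essential step is to insert a good guide into the existing plasmid. The student should choose two targets beside NGG motifs early in GUT1 and clone each separately, so that one weak guide cannot stall the exercise.

The nuclease cassette would need attention if she were converting it to human-codon MAD7. That enzyme disrupts GUT1 poorly with a C-terminal SV40 signal, and roughly tenfold or more better with the signal from the yeast protein Set7. Her enzyme, however, is Cas9, which edits efficiently in this host with SV40. It is also the preferred nuclease for routine knockouts whenever licensing and target sites allow, as both do here.

She can therefore electroporate the circular guide plasmids, grow transformants in rich medium and stamp them onto buffered minimal agar containing 1% glycerol. Clones that grow poorly after 48 hours at 28 °C are candidates, and sequencing will identify one with a frameshift for complementation. She should clone the guides and leave the SV40 signal where it is.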